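A yeast geneticist might assume that making more auxin receptor, which marks a tagged protein for destruction, must clear that protein better. Yet very strong expression can leave more behind than moderate expression, possibly because spare receptors bind target and degradation machinery separately. A helpful ingredient can become a hindrance in excess.

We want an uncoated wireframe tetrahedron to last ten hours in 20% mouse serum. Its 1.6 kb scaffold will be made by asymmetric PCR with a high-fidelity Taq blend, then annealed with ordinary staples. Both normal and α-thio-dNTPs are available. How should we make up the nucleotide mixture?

This job has an adjustable input that invites maximising, and such inputs often disrupt something else that the outcome needs.

| Yeast | Origami |
|---|---|
| Receptor level | Thio share |
| Target removed | Particles surviving |
| Possibly failed bridging | Misfolding, possibly from weaker pairing |

Using all that the polymerase accepts would therefore sacrifice particles.

The location of the peak must be learned separately. It is about 15–20%, where ten-hour survival roughly doubles, from a quarter to a half. Folding is impaired at 35% and poor at 50%, before PCR fails, and extra staples don't visibly restore it. Start with 40 µM α-thio and 160 µM normal for all four nucleotides. Compare with unmodified particles by microscopy, and lower the share if more scaffold stays unfolded.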